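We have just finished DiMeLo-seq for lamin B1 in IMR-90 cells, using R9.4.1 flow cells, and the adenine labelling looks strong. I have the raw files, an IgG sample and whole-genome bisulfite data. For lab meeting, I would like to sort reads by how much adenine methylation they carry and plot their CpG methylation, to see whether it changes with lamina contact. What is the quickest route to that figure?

A quick plot could show a trend with lamina contact that is really a trend in calling error. The tempting shortcut is to get both marks from Megalodon's all-context model, but its CpG accuracy falls sharply around 6mA, which is the very thing you are sorting by. The direction of any bias is not established.

Here is what I would do instead.

1. Prepare reads with high-accuracy Guppy and minimap2.
2. Get CpGs from `nanopolish index` and `nanopolish call-methylation`, whose hidden Markov model withstands nearby 6mA. Keep only log-likelihood ratios ≥ 1.5 (methylated) or ≤ −1.5 (unmethylated).
3. Detect 6mA independently with nanoHiMe in approximately 50-bp windows. Start at a threshold of 32, then trade sensitivity against enrichment over IgG within lamina-associated domains.
4. Link the calls by read name and coordinate, and draw your plot.

Add a slide showing correlation and mean signed difference against bisulfite, both within those domains and elsewhere. The evidence on these callers is thin, and one genome-wide number could falsely reassure you.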